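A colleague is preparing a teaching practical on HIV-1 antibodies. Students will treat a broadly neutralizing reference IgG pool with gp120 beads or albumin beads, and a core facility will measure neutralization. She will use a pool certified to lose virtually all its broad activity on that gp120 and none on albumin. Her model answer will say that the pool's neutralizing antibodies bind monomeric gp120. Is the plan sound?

The plan is sound. The risky inference is excluding N332 because gp120 removed little, since some broad N332-dependent plasmas resist depletion. Not every laboratory sees that, and anyone facing weak depletion should check with glycan mutants. Her pool, though, is stripped of activity by gp120 and unaffected by albumin. Specific removal is positive evidence of binding, which is all her answer claims. She should have the two portions titrated together at matched dilutions and keep the model answer as written.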